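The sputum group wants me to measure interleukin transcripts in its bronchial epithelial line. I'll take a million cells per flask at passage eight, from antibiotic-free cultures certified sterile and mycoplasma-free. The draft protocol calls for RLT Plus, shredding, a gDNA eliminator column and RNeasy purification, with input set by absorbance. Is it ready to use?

This protocol assumes that everything in the tube is accessible, and sheltered material can defeat such assumptions. Protein aggregated on beads, for instance, yields fewer identifications after a cool digestion, possibly because the enzyme can't penetrate it. In the group's sputum, bacteria probably stay whole in the lysis buffer. Their DNA contaminates the RNA and exaggerates its concentration unless bead vortexing precedes the column.

For that to happen, there must be bacteria in the pellet, and these cultures have none. A million cultured mammalian cells are exactly what this kit was designed for. The buffer will open them, and the column will meet their DNA. I'll run the draft as written and set my inputs from the absorbance readings.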